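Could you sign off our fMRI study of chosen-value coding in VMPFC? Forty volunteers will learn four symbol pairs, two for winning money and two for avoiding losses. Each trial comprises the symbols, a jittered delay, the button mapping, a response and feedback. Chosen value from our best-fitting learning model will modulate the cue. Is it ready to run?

Movement is the usual worry, but your delayed button mapping separates it from evaluation. What concerns me is that the explanation is settled before fitting begins. Whatever a model excludes gets loaded onto the terms it retains. Allow only one past population expansion when analysing DNA shaped by two, and you can get a passing fit that misses an entire event.

You have excluded confidence, which rises with chosen value and with VMPFC activity. It can inflate your coefficient into apparent evidence for value coding.

So it isn't ready yet. Insert a 50–100% confidence rating between every response and its feedback. Put confidence and chosen value on one cue regressor, unorthogonalised, and z-score both within participant and run. Pool gains and losses when standardising, because people feel surer about gains at equal accuracy. In an independent VMPFC mask, test each coefficient against zero and compare them with a paired t-test.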